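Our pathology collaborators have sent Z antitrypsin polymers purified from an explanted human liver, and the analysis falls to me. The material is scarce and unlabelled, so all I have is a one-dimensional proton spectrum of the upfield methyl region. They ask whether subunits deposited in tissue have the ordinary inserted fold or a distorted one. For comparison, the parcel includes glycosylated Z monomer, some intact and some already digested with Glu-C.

The enzyme named on that comparison tube matters. Glu-C opens the reactive loop at P5–P4, so sheet A receives a strand lacking four residues. That alone displaces nearby methyl signals, and with so few resolved lines, one or two mismatches could persuade me that the liver subunits are distorted.

I'll spend the intact monomer on a P1–P1′ cut instead, accepting that much of it will end up bound covalently to the protease. After a small pilot, I'll incubate bovine chymotrypsin with antitrypsin at a 1:1.5 molar ratio overnight at 37 °C, add serine protease inhibitors, and separate the products by anion exchange. A gel will show which fractions contain only free cleaved protein.

The variant already matches, but I must check glycosylation and use the same buffer and temperature. Then I'll inspect valines 145, 173, 311 and 321 in all three samples. Any mismatch confined to the Glu-C comparison comes from strand length. Evidence for liver material rests on few peaks, so this check is worth doing, and agreement will speak only indirectly to how subunits are linked.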